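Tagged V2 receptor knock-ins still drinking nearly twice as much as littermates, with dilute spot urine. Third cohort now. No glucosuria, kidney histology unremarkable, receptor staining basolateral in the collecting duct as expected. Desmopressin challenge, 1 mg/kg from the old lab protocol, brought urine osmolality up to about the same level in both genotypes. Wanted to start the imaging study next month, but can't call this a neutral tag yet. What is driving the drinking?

The likeliest driver is mild nephrogenic diabetes insipidus from a tagged receptor that responds less well to vasopressin. Your challenge doesn't exclude that, because 1 mg/kg desmopressin is about a thousand times the usual 1 µg/kg, itself enough for maximal concentration. A receptor with reduced affinity, coupling or surface abundance could reach the same ceiling yet underperform at natural hormone levels, even with normal basolateral staining. Check whether the old protocol has a units error.

Repeat with vehicle and roughly 0.001, 0.01, 0.1 and 1 µg/kg s.c. in about six mice per genotype, leaving a few days between doses. Add threefold steps near the lowest dose that works in wild types, since tenfold steps can miss a modest shift. Hydrate both groups equally beforehand, for instance with gel diet, to suppress endogenous vasopressin. Empty the bladder at dosing and measure urine osmolality at one, two and four hours. Avpr2 is X-linked, so compare hemizygous males with wild-type brothers, as heterozygous females are mosaic. Separately, measure baseline plasma osmolality and sodium, plus vasopressin or copeptin, on normal diet and free water.

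A right-shifted curve with raised vasopressin and normal or high plasma osmolality points to the receptor. Binding and cAMP curves in isolated collecting ducts will then separate too few receptors from poor signaling. Include native vasopressin, since the tag could affect it differently from desmopressin. If expression is low, check for a retained cassette or disrupted untranslated region. If signaling is poor, move the tag or use a smaller one.

If the desmopressin curves overlap, try arginine vasopressin, the hormone these mice depend on, near its lowest effective dose in wild types and at about five times that. If those responses also match, consider the less likely possibilities. Low plasma osmolality with low vasopressin suggests primary drinking, while high osmolality with inappropriately low vasopressin suggests a central deficit. Either would send me to strain background and an independent founder.

You can get the dose response done before next month. If it shifts, the line may still serve for mapping expression with that caveat, but I wouldn't trust it for normal trafficking. Screen replacement tags in cells first, and consider a fluorescent V2 ligand in wild-type tissue meanwhile.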